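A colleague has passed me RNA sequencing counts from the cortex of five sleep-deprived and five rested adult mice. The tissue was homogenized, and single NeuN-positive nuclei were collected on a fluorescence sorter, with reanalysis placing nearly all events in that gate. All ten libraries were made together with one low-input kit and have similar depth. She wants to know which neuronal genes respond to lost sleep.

Ordinarily I would compare the groups directly, which misleads when other cells hide in the neuronal fraction. That happens in some laboratories, though not all, when neurons are collected as the flow-through after a non-neuronal antibody cocktail, because unlabeled endothelium and oligodendrocytes come along. These nuclei, however, were positively sorted for NeuN, so that route is absent and CD31 or O4 depletion is unnecessary. I will glance at cell-type markers during routine quality control, normalize the counts, and test deprived against rested mice with false discovery correction.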